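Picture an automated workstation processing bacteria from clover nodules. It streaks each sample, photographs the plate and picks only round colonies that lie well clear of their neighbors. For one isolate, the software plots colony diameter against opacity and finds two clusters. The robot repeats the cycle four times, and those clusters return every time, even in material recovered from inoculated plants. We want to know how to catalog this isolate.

A perfectly round colony can grow from two different organisms stuck together. The robot transfers both, and a nodule can house both, so recurring clusters cannot demonstrate dimorphism. Assume a mixture for now. Give one colony five minutes of maximum-speed vortexing in buffered sodium deoxycholate, dilution-plate it, and allow at least a week. This treatment is little tested, so check several low doses against none, and keep both types alive. Then regrow picks from each cluster. If their offspring stay in their own clusters and differ in DNA fingerprint, you catalog two strains.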